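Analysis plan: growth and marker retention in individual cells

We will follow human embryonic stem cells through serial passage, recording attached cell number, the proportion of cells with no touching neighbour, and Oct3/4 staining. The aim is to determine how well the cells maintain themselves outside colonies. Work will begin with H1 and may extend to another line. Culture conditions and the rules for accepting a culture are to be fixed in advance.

Grow the cells sparsely on untreated polystyrene in fibroblast-conditioned medium, with 10 µM Y-27632 present at all times. Under these conditions H1 cells attach, remain mostly separate, retain Oct3/4 and Nanog, and can form all three germ layers. The conventional choice, Matrigel, would defeat the aim because colonies persist on it at this dose. Looser junctions following ROCK inhibition plausibly assist the separation, while the basis of attachment is unexplained.

1. Dissociate the stock and seed about 10,000 cells/cm².
2. Include the inhibitor in every medium change. It is more than a survival additive here, and experience at the bench is that most cells fail to attach without it.
3. Passage with trypsin-EDTA every 3–4 days, since rising density produces small clusters. Allow for slightly slower growth than on Matrigel.
4. Record counts, separation and Oct3/4 at each passage. Monitor karyotype, because growth continues for months but chromosomal stability has not been established.

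If defined conditions become necessary, use mTeSR on poly-D-lysine at the same density and dose, accepting more clustering and somewhat slower growth. Users find that cells in mTeSR do not attach to untreated plastic even with inhibitor.

H9 and BGN1 have behaved similarly in routine hands. Before adding another line or medium, seed untreated and Matrigel-coated wells, both with inhibitor. Count attached cells on days 1 and 3, then score separation and Oct3/4. This reveals whether dispersal occurs, without identifying its cause.

If few cells attach to plastic, try conditioned medium or poly-D-lysine. If they cluster, lower the density. If they stall or differentiate, keep that line on Matrigel. If growth is also poor on Matrigel, troubleshoot and repeat. If cells on plastic multiply, stay mostly apart and retain Oct3/4, confirm pluripotency and admit the line to the long-term analysis.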